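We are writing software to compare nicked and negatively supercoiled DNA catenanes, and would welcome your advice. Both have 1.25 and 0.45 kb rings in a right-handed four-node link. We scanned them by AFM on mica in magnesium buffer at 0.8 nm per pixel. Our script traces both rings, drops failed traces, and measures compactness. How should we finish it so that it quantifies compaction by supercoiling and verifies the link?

Allow for the opposite effect, and score shapes before dropping traces. Magnesium deposition erases most plectonemic crossings. Right-handed catenation favors a positive loop that bunches nicked molecules but is resisted by negative supercoiling. Your filter may thus preferentially discard nicked catenanes.

Check crossing survival with supercoiled and nicked unlinked plasmids in your buffer. If little remains, predict more clustering after nicking, though evidence is limited to one geometry close to yours. Use crossing regions and branch counts to assign every molecule to open, clustered, taut, bow-tie or unclassified groups, then compare proportions.

Verify topology separately, on molecules with distinct crossings and contour lengths within about 7% of expectation. At each crossing, take height profiles along both duplexes. The one with the greater full width at half maximum lies on top. Compute reliability as 1 − (smaller width / larger width), distrust values below about 0.26, and recalibrate against hand labels. Errors compound, so expect only about half of four-crossing molecules to be read entirely correctly. Test whether flipping the weakest call changes the topology.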